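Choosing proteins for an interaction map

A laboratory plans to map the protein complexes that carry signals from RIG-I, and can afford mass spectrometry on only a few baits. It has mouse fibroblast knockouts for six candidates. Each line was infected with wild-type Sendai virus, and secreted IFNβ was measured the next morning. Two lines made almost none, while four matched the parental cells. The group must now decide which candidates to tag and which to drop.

All four apparent negatives rest on one stimulus, wild-type Sendai. This virus exposes the loss of core components such as MAVS, but can induce full interferon without a partial contributor. Dropping those four could leave a branch off the map.

Keep the two hits, and retest the others before choosing baits. Run wild-type Sendai beside established strains lacking the interferon antagonist C or V, at matched dose and time. Include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA, which carries no viral proteins.

Then examine each branch, since IRF3 may dimerise normally while another fails. For NF-κB, measure IL-6, beginning with leftover supernatants, and confirm with IκBα transcripts. For IRF7, follow IFNα transcripts other than α4 from early infection onwards, together with secreted IFNα.

Retain any candidate whose loss impairs responses to several stimuli and whose restoration repairs them. Give low priority to those that are normal throughout, although redundancy remains possible. Evidence for this masking is limited to TRAF6 in mouse fibroblasts, so only retesting will show whether the shortlist changes.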